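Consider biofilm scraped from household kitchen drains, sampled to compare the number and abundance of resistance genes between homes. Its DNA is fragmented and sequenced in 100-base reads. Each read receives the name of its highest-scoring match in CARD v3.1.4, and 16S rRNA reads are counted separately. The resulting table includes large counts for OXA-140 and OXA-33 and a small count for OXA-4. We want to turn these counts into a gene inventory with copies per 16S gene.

Start with one gene of length L present in C copies. Random fragmentation yields approximately N = kCL reads, where k reflects sequencing effort.

Now suppose the database lists both that gene and a piece of it under different names. Every read inside the piece matches both equally, so tie-breaking decides its label. One gene becomes several rows, each holding only part of N. CARD v3.1.4 has this structure: OXA-140 (705 bp) and OXA-33 (768 bp) are exact pieces of OXA-4 (831 bp).

It follows that neither the largest row nor the family's commonest member reliably names the gene. We must undo the duplication itself. Align the hit references against their whole family, and merge each wholly contained entry into its longer allele, keeping all candidates if several contain it. This decisive step points here to OXA-4.

Only reads spanning a difference can separate alleles. Search again with ties retained, and measure ambiguity as tied reads divided by all reads assigned to the entry.

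Because a short read cannot link distant differences, assemble each sample and predict its genes. Compare these with full-length references, checking reference coverage and runners-up, since pieces also match perfectly. Accept an allele only if the complete gene distinguishes it. Because assembly gives a consensus, map reads back as nucleotides and check for even depth and agreement at distinguishing sites. Variants with independently supported differences stay separate.

Counting each read once against the complete gene now recovers N. Since C = N/(kL), dividing by the same expression for 16S cancels k:

Copies per 16S gene = (gene reads / gene length) / (16S reads / 16S length).

The same proportionality predicts similar depth for a gene and its contig if they always occur together. Excess gene depth suggests other contexts, while excess contig depth suggests copies without the gene. Flanking genes only hint at hosts.

For each home, record the family, the supported allele and the labels merged.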